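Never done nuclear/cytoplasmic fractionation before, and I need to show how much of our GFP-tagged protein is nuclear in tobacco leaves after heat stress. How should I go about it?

I'd separate nuclei by gentle Triton lysis, blot the fractions with anti-GFP and back this up with confocal images. The imaging matters because heat can produce cytoplasmic aggregates that pellet with nuclei. Practice once on unstressed leaves, then run three biological replicates of heated and control plants.

Freeze 1 g of leaf immediately after treatment and grind it in liquid nitrogen. Thaw into 2 mL of cold 20 mM Tris pH 7.4, 25% glycerol, 250 mM sucrose, 20 mM KCl, 2 mM EDTA and 2.5 mM MgCl2, with fresh 1 mM DTT and protease inhibitors. Keep everything at 4°C. Filter through two layers of Miracloth, record the volume and save 10% as the total. Spin at 1,500 g for 10 minutes, then clear the supernatant at 10,000 g for 10 minutes to get the cytoplasmic fraction. Keep that second pellet, since it may hold aggregated protein.

Wash the first pellet three or four times in 3 mL of 20 mM Tris pH 7.4, 25% glycerol, 2.5 mM MgCl2 and 0.2% Triton X-100, spinning at 1,500 g. Triton dissolves the chloroplasts, so the pellet should turn grayish white. Resuspend gently with a cut tip, and check a drop with DAPI for intact nuclei. Wash once without detergent, then boil in 200 µL of SDS sample buffer.

Probe for GFP, histone H3 as the nuclear marker, and UGPase or PEPC as the cytoplasmic marker. Quantify only the full-length fusion, because free GFP enters nuclei by itself. Divide each band's signal by the proportion of that fraction loaded, then express the nuclear amount as a percentage of the sum. Loading equal protein without this correction greatly exaggerates the nuclear share. Check that the fractions roughly add up to the total.

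If the protein looks nuclear by microscopy but turns up in the cytoplasmic fraction, it is probably leaking during isolation. In that case, rely on confocal nuclear-to-cytoplasmic intensity ratios from about 30 cells per condition. First check that the total lanes show mostly full-length fusion in both conditions, since GFP can keep fluorescing after its partner is degraded.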